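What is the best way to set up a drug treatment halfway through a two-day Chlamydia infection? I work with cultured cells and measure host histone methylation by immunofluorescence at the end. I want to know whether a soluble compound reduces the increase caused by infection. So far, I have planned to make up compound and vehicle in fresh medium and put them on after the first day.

Deliver both in the medium the cells already have. Withdraw a small portion from each well, stir in stock or solvent, and return it. Refeeding can itself blunt late hypermethylation, so refreshing everything gives an even comparison of a diminished phenotype.

Also include untouched wells and wells given only fresh medium, with uninfected counterparts throughout. Their difference exposes the refeeding loss, which is worth checking because the evidence comes from HeLa cells. Once untouched infected wells show the increase and vehicle wells preserve it, compare compound with vehicle.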